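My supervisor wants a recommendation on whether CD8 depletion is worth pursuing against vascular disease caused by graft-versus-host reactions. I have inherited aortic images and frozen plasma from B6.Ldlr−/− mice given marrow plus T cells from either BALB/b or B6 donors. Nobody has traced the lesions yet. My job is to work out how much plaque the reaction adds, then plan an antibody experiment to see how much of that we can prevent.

The usual calculation would treat allogeneic minus syngeneic plaque as the excess to prevent, but that also compares macrophages from a resistant strain with macrophages from a susceptible one. Donor background can apparently be the stronger influence. BALB/b grafts could give smaller lesions even though their T cells aggravate disease, and I would wrongly report that there was nothing to treat. These images cannot settle the question, so I need a new cohort.

First, I will define the excess within one donor, using BALB/b marrow with and without splenic T cells. Marrow alone causes little graft-versus-host disease in mice. A concurrent B6 pair will serve only to show whether T cells add plaque without a mismatch.

To keep illness mild, I will use 9 Gy, five million marrow cells and, where assigned, five million T cells. Eight weeks of western diet will begin on day ten, once the gut has recovered. I will budget about fifteen mice per group, adjust after a pilot, and confirm similar weights and survival.

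At harvest I need root and whole-aorta plaque, plus aortic T cells, because clinical scores and blood counts can miss the response. I also need total cholesterol and fractions, since raised VLDL could enlarge lesions without direct arterial attack.

Next I will calculate D, mean plaque with T cells minus mean plaque without, for each donor and test the donor-by-T-cell interaction. A positive BALB/b D that exceeds a near-zero B6 D gives us something to treat.

Then I can give anti-CD8 or isotype antibody to both BALB/b graft types. Depletion may reduce plaque after marrow alone too, so I cannot credit its whole benefit to blocking alloreactivity.

My recommendation will say that the evidence covers early lesions in one pairing and that laboratories disagree. We should confirm D in our own colony before buying antibody.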